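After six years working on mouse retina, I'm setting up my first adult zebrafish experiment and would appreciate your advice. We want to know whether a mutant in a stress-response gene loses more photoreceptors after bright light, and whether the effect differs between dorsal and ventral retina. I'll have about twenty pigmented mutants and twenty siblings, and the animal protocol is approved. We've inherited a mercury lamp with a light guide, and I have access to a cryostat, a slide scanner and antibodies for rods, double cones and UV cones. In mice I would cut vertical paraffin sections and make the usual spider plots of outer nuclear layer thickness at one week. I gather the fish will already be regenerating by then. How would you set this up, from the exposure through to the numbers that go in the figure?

I'd count photoreceptors at three days, before substantial replacement, since the layer is too thin for reliable thickness measurements.

1. Pilot 15 and 30 minutes on spare wild types, aiming for half-maximal loss. Dark-adapt overnight, use a water-jacketed beaker at 28°C, fix irradiance and start time, and shield yourself from UV. If rods survive, add continuous bright light.
2. Expose fourteen per genotype in interleaved runs, keeping six unexposed.
3. Mark eyes dorsally, fix overnight in 4% paraformaldehyde, cryoprotect and cut 12 µm dorsoventral sections through the optic nerve.
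4. Count each labelled cell type blind, with DAPI, per 100 µm in ten bins from margin to margin, averaging three sections.
5. Divide dorsal from ventral halfway along the retinal arc. The nerve sits ventrally, so splitting there can make a mostly ventral band of rod loss read as dorsal. Measure lesion extent each way from the midpoint, separately for each cell type, since their patterns differ.
6. Make spider plots centred on that midpoint, relative to each genotype's controls, and test genotype by exposure by region, with fish as a random effect.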